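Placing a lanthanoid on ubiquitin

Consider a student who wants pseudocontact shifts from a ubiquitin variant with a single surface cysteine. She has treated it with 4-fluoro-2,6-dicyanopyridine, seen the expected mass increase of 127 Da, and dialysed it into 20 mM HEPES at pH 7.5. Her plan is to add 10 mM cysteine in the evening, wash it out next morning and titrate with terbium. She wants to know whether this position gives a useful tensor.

A spectrum recorded on this schedule would probably show no useful shifts, and she might reject a good position where the binding site had simply never formed. Both nitriles must condense with cysteine, a reaction far more sluggish than related cyanopyridine ligations imply. In her salt-free buffer, neither is likely to react overnight. Adding 300 mM NaCl alone would take her only about halfway, since the reaction tends to halt after one addition below 100 mM aminothiol. She needs salt and fifty times more cysteine. Rates for aminothiols without a charged carboxylate are no guide, as those react more easily.

A sound preparation begins with reduced protein, freed of reductant. At 50 µM, it is treated overnight with 250 µM 4-fluoro-2,6-dicyanopyridine at pH 7.5 and 25 °C. The conjugate is then exchanged into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl.

The decisive incubation contains **0.5 M cysteine and 300 mM NaCl**, together with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP to keep cystine from precipitating. It is adjusted to pH 7.5 and lasts 30 minutes at 25 °C.

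Mass spectrometry should now place the product 208 Da above the conjugate. An increase of 104 Da marks a single condensation, and the first things to verify are the NaCl and cysteine concentrations. How strongly salt acts on different proteins is not well established, although the complete recipe is transferable. Milder conditions can be tested by following the mass over time while varying both ingredients.

Only fully converted protein goes into low-salt NMR buffer. Its concentration is read at 280 nm with 6850 M⁻¹ cm⁻¹ added to the protein's coefficient, a large correction for weakly absorbing ubiquitin. Terbium is then added to roughly 0.6 ions per tag, as a substantial excess over this can broaden peaks and precipitate the sample.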